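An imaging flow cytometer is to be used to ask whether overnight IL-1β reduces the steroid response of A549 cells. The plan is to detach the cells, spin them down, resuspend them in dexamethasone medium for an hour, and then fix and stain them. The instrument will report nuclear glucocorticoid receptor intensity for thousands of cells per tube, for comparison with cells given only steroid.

A hasty report could call IL-1β inactive when the cytokine had merely been discarded with the supernatant.

To see why, let A be the mean nuclear intensity with steroid only, B the intensity with pretreatment followed by steroid alone, and C the intensity with cytokine throughout. Percentage inhibition under continuous exposure splits into two terms:

100(A − C)/A = 100(A − B)/A + 100(B − C)/A.

The planned tubes measure only the first term on the right, which is the inhibition surviving removal. Counting more cells cannot supply the second. In attached A549 cells measured by immunofluorescence, the total is about 30%, while the first term is not clearly above zero. Carrying that pattern over to suspended cells is an assumption, so measure all three intensities.

Pretreat B and C with 5 ng/mL IL-1β for 16 hours. Harvest all arms identically, keeping that concentration in C's washes and in its one-hour challenge with 10 nM dexamethasone. Estimate B − C with a confidence interval across independent preparations. Use C as the main test of inhibition, and draw no negative conclusion from B alone.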